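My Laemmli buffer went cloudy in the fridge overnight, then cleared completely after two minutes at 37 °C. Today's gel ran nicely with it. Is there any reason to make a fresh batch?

No, keep using it. SDS precipitates in the cold and redissolves unharmed on warming. Just make sure it is fully clear and mixed before pipetting.

To avoid the clouding, store it at room temperature without reducing agent and add DTT or 2-mercaptoethanol on the day. If yours already contains reducer, freeze aliquots at −20 °C, since it gradually oxidizes in the fridge.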